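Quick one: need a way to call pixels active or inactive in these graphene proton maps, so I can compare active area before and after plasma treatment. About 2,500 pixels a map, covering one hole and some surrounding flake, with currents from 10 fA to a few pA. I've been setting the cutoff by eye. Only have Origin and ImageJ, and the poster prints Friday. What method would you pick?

Use a noise-based cutoff: call a pixel active if it exceeds the background mean by three standard deviations. Origin can do all of it.

1. In each map, select a few hundred pixels on flat, supported flake, well clear of the hole. Avoid wrinkles or lines of current leading to this hole or a neighbouring one, since they might carry real proton current and inflate the cutoff. Get the background mean and standard deviation from the raw, signed currents.
2. Subtract that mean from the map, and flip the sign if needed so proton current is positive.
3. Take three times the larger standard deviation of each before and after pair as the cutoff for both, so changing noise can't mimic changing area.
4. Use Set Column Values to flag pixels above it, and count those within an identically sized region around the hole.
5. Multiply the count by the step size squared to get the active area.

Repeat at five standard deviations to check that the trend survives. With Gaussian noise, expect about three false positives per full map at the lower cutoff. If the background is spiky, use its median and 1.48 times the median absolute deviation instead.

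For the poster, use one logarithmic colour scale and state the cutoff. Give the median current over the hole too, because area stops responding once the whole hole is active.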